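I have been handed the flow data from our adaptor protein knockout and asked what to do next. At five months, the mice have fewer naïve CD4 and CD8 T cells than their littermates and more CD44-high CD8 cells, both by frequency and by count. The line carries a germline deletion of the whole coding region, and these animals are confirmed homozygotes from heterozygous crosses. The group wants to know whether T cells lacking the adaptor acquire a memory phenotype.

I should treat the CD44-high cells as mutant and go straight to asking why they accumulate.

This pattern would give me pause in a CD4-Cre line. There, a few thymocytes miss deletion, and if their mutant neighbors persist poorly, those few can expand into the vacant space and turn CD44-high. I would have to genotype sorted naïve and CD44-high cells of both lineages before interpreting anything. But our animals inherited two null alleles. No T cell ever had a working copy, so sorting for deletion would add nothing.

I can therefore report that the knockout has fewer naïve cells and more memory-phenotype CD8 cells. The mechanism is still open, since altered differentiation and lymphopenia-driven expansion of the mutants could both raise CD44. The gene is also missing outside T cells, so their environment could contribute.

I will propose congenically marked mixed bone marrow chimeras, which will show whether mutant cells still become CD44-high alongside wild-type cells in a full compartment. I will keep writing "memory-phenotype", because we have not tested antigen recall.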